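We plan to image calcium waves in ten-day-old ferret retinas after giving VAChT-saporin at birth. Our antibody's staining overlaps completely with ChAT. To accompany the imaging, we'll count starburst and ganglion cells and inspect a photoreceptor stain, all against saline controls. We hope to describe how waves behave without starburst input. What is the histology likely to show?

You are sampling a few populations and trusting the antibody's staining to vouch for the rest. Staining can't do that, because it measures neither toxin entry nor a living cell's ability to survive. An uncounted class can vanish while those on either side look healthy.

Your panel will probably show most starburst cells gone, a much smaller ganglion cell loss, and ordinary-looking photoreceptors. Between those photoreceptors and the amacrine cells, though, lie horizontal cells, and this treatment can remove roughly nine in ten, rivaling its effect on the target. That rests on thin evidence and has no established explanation, so your regimen may differ. Your panel would look equally convincing either way, inviting you to ascribe every wave change to missing starburst input.

Add calretinin to ChAT and Brn3a on vertical sections from ten-day-old animals, and examine the full thickness at comparable eccentricities. Identify horizontal cells by shape and position, tally them separately per millimeter, and put their percentage loss beside the starburst figure. Use calbindin to check that an apparent loss isn't merely weaker calretinin expression. Unless this survey supports a selective lesion, describe your findings as waves after immunotoxin treatment, with the role of starburst cells still open.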